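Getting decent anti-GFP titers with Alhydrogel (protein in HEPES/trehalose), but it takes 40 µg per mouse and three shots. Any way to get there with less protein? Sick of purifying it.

Yes, I'd add a TLR agonist to the Alhydrogel, and salt if your buffer has none. GFP is a modest immunogen, and 5 to 10 µg with 10 to 20 µg of CpG ODN 1826 has a good chance of matching your current titers. Keep your HEPES/trehalose, but bring the final mixture to about 140 mM NaCl, since alum can be less potent in low salt even when the protein binds well. Adsorb the protein to about 100 µg of aluminum for 30 to 60 minutes, then add the CpG. Check the supernatant once, since CpG or salt can displace protein.

Prime, boost at four weeks and bleed 10 to 14 days later. Give a third shot only if needed.

There are three good alternatives:

- MPLA at 5 to 10 µg can replace CpG if you already have it.
- A squalene emulsion such as AddaVax, mixed 1:1 with antigen, is convenient if adsorption proves poor.
- Displaying GFP on a nanoparticle can cut the dose further, but the setup only pays off for a long project.

Try five mice each at 3 and 10 µg with salt and CpG, and compare against saved sera from your current regimen. Salt may not help every antigen, so add a 10 µg group without CpG to see whether it's enough alone. Use a secondary that detects all IgG subclasses, because CpG shifts the response toward IgG2a or IgG2c.

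Check what your ELISAs consume, too. Coating at 5 µg/mL and 100 µL per well takes nearly 50 µg per plate, while 1 µg/mL at 50 µL often works and takes about 5 µg.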